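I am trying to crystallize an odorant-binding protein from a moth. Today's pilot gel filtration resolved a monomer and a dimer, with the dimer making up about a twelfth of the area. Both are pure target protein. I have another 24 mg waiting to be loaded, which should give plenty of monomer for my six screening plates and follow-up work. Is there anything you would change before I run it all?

Yes, keep 8 to 12 mg back at 4 °C, at several mg/mL if it tolerates that. Today's ratio may be far from equilibrium, and within days the dimer could be abundant enough for all six plates. Peak size does not predict which form crystallizes.

Separate the rest now, discard the valley, screen immediately and flash-freeze spare protein. Make identical analytical injections of the reserve daily for at least three days, calculating dimer area over combined monomer and dimer area. Check reducing and nonreducing gels for breakdown and disulfides. Stop waiting if the ratio is static, aggregate builds up or recovery falls.

At the plateau, prepare your plates, separate the reserve and screen both forms straight away at the same mg/mL and temperature. Reinject the pools one and three days later. If each regenerates the other, still keep them apart, since one may crystallize only while fresh. Later trays will need new fractions or promptly frozen aliquots checked after thawing.

Experience with this is narrow, so let your own traces set the timing.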